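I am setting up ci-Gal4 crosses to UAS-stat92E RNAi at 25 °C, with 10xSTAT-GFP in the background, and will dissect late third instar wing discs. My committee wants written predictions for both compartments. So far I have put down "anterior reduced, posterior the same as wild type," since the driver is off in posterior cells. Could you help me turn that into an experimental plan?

Wing disc cells that lose JAK/STAT activity make more Unpaired, because the pathway normally restricts its own ligand. Your posterior cells can still respond to that secreted surplus. Change your prediction to "anterior below normal, posterior above normal." Leave out a fold change, as none is established.

First, raise driver-only controls alongside the cross and image them identically. Express each compartment's GFP relative to its counterpart in those discs. Using the knockdown's own posterior would hide the rise and inflate the apparent loss.

Second, add an anterior dominant-negative Dome cross. This tailless receptor captures Unpaired, so your original prediction fits it much better, although anterior inhibition may be milder. Prefer it if you need a local block.

Third, probe upd transcripts in early, middle and late third instar. Expect stronger anterior expression that stays broad when controls have resolved into five hinge spots.

Finally, examine posterior mirror and Nubbin. The added signalling can be enough to lower the notum marker and produce ectopic wing tissue.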